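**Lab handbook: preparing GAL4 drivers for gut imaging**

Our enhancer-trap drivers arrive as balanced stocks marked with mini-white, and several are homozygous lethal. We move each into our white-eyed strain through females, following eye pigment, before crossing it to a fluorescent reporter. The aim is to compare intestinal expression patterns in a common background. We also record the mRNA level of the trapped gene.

1. Breed each shade separately, judging age-matched females, because a darker second insertion can mask a pale driver.
2. After founders breed, choose by PCR from the transposon into the trapped gene. Redness cannot identify the driver, and both insertions may be lethal.
3. Continue until one pigmented shade remains, then retest, because positive flies may carry both.
4. Never substitute qPCR for genotyping. Correct heterozygotes may lose only a quarter of the transcript, while wrong lines may gain some.
5. Test every stock, because evidence that pale lines are correct is thin.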